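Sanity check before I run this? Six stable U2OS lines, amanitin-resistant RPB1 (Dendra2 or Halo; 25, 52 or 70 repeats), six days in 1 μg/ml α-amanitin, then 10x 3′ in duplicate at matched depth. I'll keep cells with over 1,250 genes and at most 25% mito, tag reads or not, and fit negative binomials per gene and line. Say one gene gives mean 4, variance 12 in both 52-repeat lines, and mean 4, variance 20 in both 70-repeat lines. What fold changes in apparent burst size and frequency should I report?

Under the usual bursting model, apparent burst size is variance divided by mean, minus one, and frequency is mean divided by burst size. The 52-repeat lines therefore give size 2 and frequency 2, while the 70-repeat lines give size 4 and frequency 1.

A wrong answer could survive matched depth and agreeing duplicates if the 70-repeat cells varied more in size, cycle stage or capture efficiency. However, the extra variance of 8 requires an additional squared coefficient of variation of 0.5, equivalent to an independent spread of roughly 70%. That is implausibly large for identically handled U2OS lines, particularly with both tags, and it would be conspicuous across most genes. Uniform capture losses cancel in the ratio.

Keeping cells without tag reads could also admit cells lacking the resistant polymerase. Six days of amanitin should largely eliminate those, however, and missing tag reads mostly reflect sparse 3′ sampling, so retaining them is sensible.

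For 70 versus 52 repeats, report a twofold increase in apparent burst size and a halving of apparent burst frequency, with unchanged mean expression. Size is in captured transcripts, and frequency is per mRNA lifetime, so interpreting it as a rate assumes similar transcript stability.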